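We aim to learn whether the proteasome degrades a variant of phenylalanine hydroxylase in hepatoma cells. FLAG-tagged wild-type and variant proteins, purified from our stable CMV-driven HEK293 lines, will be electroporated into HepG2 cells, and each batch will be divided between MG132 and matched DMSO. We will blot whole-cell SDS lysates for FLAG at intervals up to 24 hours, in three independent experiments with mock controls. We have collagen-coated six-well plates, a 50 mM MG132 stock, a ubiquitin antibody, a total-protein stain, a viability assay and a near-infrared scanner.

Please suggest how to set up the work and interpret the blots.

Delivering purified protein avoids a familiar trap, because MG132 can raise CMV-driven expression and mimic stabilization. Here the promoter stays behind in the HEK293 cells, and with no new FLAG protein being made, cycloheximide is unnecessary. Splitting each batch also equalizes delivery. Drug toxicity is a concern late in the course, but your viability assay covers it, and the ubiquitin blot will show whether inhibition worked.

What concerns me more is that a chase treats all the signal as protein available to the degradation machinery. That is reasonable when the cell made the protein, but yours starts outside. A destabilized variant may aggregate during the pulse and stick to cells or collagen, and SDS will recover that material along with the cytosolic pool. It could persist, wash away or enter lysosomes, all regardless of MG132. I cannot tell how large this fraction will be, but it could hide real proteasomal turnover, and cells pulsed without protein would not reveal it.

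There is also a limit on interpretation. Purification selects molecules that folded and survived in HEK293 cells, whereas many variants are lost while folding or assembling. Your preparation may therefore be more stable than newly made variant would be in HepG2.

I would go ahead, including cells given each protein without a pulse among the mocks, and harvesting every sample by trypsinization and washing before SDS lysis. Use 10 µM MG132 against 0.02% DMSO from plating, and sample at 0, 2, 4, 8 and 24 hours. Normalize full-length FLAG to total protein within the scanner's linear range, and compare decay rates across the three experiments while viability holds. Faster variant loss that MG132 slows, well above the unpulsed background, supports proteasomal degradation. A stable variant would show only that the mature, purified form resists it.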